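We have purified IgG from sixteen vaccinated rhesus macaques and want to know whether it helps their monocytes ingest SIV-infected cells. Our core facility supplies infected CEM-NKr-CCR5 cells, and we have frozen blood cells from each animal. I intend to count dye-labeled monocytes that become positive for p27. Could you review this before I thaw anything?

Borrowing the standard killing-assay line is customary, but its cells are probably too large for monocytes to swallow, so useful vaccine antibodies could score as blanks. Request infected primary rhesus CD4+ T cells, which are smaller. Coat them with IgG for 30 minutes, allow three hours with three monocytes per target, and subtract the percentage of p27-positive monocytes obtained with irrelevant IgG. This advice comes from human HIV work, where findings vary between groups, so pilot both targets with a known active antibody before spending your samples.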